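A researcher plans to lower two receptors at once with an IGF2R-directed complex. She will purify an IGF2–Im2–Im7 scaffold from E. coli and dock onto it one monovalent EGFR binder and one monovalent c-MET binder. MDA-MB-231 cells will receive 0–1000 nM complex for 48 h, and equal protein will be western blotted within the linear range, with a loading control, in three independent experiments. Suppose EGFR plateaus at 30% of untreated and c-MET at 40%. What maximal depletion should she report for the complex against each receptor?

I first ask whether blotting suits these targets. Quantitative westerns are best established for readily extracted proteins, and they assume that the protein dissolves and keeps its epitope wherever it sits in the cell. EGFR and c-MET are membrane glycoproteins, so could moving into endosomes merely hide them? Ordinary SDS-containing lysis recovers both surface and endosomal receptor, and denaturation removes bound complex. More than half of each receptor would have to escape extraction to explain these losses, which I find unlikely.

I also wonder whether the complex could crosslink the receptors and drive their loss without IGF2R. With one monovalent binder for each, it could bridge one EGFR to one c-MET, but it cannot build the extended clusters that multivalent binders can. Some contribution from bridging is possible, and a complex lacking IGF2 would test that if she wants to assign the mechanism. It would still be depletion caused by the complex, so it cannot change the numbers requested.

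Since both responses plateau and the blots are normalised and linear, I would report maximal depletion of about 70% for EGFR and 60% for c-MET, as total receptor lost relative to untreated MDA-MB-231 cells at 48 h.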